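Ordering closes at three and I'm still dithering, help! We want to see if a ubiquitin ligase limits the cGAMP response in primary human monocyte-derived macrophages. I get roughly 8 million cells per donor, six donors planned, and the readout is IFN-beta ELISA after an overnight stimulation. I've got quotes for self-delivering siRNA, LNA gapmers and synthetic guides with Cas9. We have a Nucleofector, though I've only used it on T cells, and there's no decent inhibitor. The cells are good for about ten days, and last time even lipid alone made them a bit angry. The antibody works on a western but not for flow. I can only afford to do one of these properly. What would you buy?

Buy the synthetic guides and Cas9. Nucleofected RNPs work well in monocytes, need no lipid, and give the cells a week to settle while the protein decays.

- Order two or three chemically modified guides against one early shared exon to pool, a safe-harbor cutting control, and a P3 kit if yours is a 4D.
- Edit freshly isolated monocytes. Start with 1 million per 20 µL, 40 to 80 pmol Cas9, a twofold excess of guide and program CM-137. Leave out the DNA electroporation enhancer, which could trigger cGAS.
- Differentiate in 50 ng/mL M-CSF for six or seven days, then replate equal numbers and stimulate the next day. Use 2'3'-cGAMP without lipid, trying 2, 10 and 30 µg/mL so saturation doesn't hide an increase.
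- Allow 3 million cells each for target and control, with the rest untouched, and budget for losing half. Pilot one donor first.

Confirm editing by sequencing and blot both stimulated and unstimulated cells. Bulk knockout is enough for an ELISA, so you don't need flow. Include unstimulated supernatants and analyze donors as pairs.

I'd choose self-delivering siRNA only if your cells arrive already differentiated or complete loss kills them. Gapmers would be my last choice because toxicity and innate immune effects could muddy this readout.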